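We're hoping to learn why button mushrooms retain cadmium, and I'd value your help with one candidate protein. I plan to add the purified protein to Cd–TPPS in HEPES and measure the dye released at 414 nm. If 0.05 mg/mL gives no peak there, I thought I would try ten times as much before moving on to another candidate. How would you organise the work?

A protein sample can move the absorption maximum of the TPPS reagent, so an absent 414 nm peak need not mean absent binding. Dye sticking to protein is the likely reason, but that is unproven, and evidence for the shift itself is modest. Experience with this assay comes from oyster proteins. For yours, interference is a risk to test, and a tenfold load might worsen it.

I would stay at 0.05 mg/mL and first try 0.1% SDS, which can hold the shift down better than less detergent. The other final concentrations are 2 µM TPPS, 6 µM cadmium sulfate and 50 mM HEPES–NaOH, pH 8.0. Record 400–450 nm spectra against water and 0.1 mg/mL lysozyme controls.

Before believing a negative, leave out the cadmium and compare dye alone with dye plus your highest load, both with and without SDS. The SDS pair should match in peak height and position. In detergent, Cd–TPPS must also hold at 432 nm and a known binder must release dye.

Should any check fail, change to isothermal titration calorimetry. As SDS may unfold your protein, use calorimetry without dye or detergent for the final verdict too.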